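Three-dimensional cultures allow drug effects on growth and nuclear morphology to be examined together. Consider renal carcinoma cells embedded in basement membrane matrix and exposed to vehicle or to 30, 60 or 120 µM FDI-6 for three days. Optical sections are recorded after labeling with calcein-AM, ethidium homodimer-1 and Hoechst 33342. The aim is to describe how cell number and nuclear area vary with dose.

The unit of analysis should be the cell body. At high FDI-6 concentrations, as many as roughly half the cells may show no Hoechst-stained nucleus, although few admit the dead-cell dye. Nuclear counting then exaggerates cell loss, while fragments counted individually introduce an opposing error.

Bodies are therefore segmented from calcein without nuclear seeds or roundness filters, and ethidium-positive cells are added. Clusters that cannot be divided are reported separately as colonies. DNA is segmented independently, using a size cutoff that preserves fragments, and allocated to the enclosing body. Each cell is classified as having an intact, fragmented or undetectable nucleus.

For each gel, calculate f = cells without detectable nuclei ÷ all cells. Present it with total cells, the fragmented fraction and nuclear area. Area is left missing for undetectable nuclei, so its average describes only the fraction 1 − f. Vehicle cultures should give f close to zero.

The cause of the lost staining is unsettled. Examine complete stacks and apply a second DNA dye after fixation before concluding that DNA is absent.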